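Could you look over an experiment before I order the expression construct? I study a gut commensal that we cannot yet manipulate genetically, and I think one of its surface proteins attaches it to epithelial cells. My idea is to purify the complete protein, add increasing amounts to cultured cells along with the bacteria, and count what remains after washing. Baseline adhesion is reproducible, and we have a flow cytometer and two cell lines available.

Order two tagged constructs, the complete protein and its predicted ligand-binding domain alone. For a lipoprotein, start by omitting the N-terminal region. The complete form may coat your bacteria and glue them to the epithelium, so a true adhesin could give ten times more attachment when you expected less.

Your first experiment belongs on the cytometer. Test each preparation against epithelial cells and against intact bacteria, using detection antibody alone to define background. The domain qualifies as a competitor only if it binds the former and not the latter. Redesign it otherwise.

For the adhesion assay, compare both preparations with an unrelated protein in the same run. Use a one-hour incubation with bacteria and an initial range of 0.1–10 µg/ml, extended until the domain saturates the cells. Calculate percent inhibition from bacteria per cell as 100 × (1 − treated/control).

Inhibition by the domain means it blocks sites your organism uses, and enhancement by the complete form suggests bridging. Should the validated domain have no effect, move to your second line, since other adhesins may compensate on the first.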